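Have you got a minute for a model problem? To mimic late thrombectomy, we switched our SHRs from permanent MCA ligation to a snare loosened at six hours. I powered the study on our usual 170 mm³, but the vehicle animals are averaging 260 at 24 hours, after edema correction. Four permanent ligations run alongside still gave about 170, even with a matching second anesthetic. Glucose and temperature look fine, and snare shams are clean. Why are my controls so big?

My best bet is reperfusion injury. Permanent occlusion isn't a ceiling on infarct size. By six hours an SHR has little left to salvage, and restoring hypertensive flow into damaged vessels may add bleeding, swelling and inflammation. That can make the 24-hour infarct about half again as large, even when release at two to four hours simply matches ligation. Your concurrent ligations and clean shams argue against drift, anesthesia and placement trauma. The overshoot doesn't appear in every lab, so confirm it in yours.

The main alternative is that the snare makes a bigger stroke from the outset. Tightening it can kink the artery or close branches that your ligation spares, which an untightened sham wouldn't reveal. If so, match the ligation site exactly and reduce traction. The other candidate is measurement, since contralateral correction doesn't fully handle hematoma or swelling of surviving tissue, and edema can blur TTC borders.

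Look at your existing slices first. Extra swelling, blood and outward spread of the usual cortical lesion favor reperfusion injury, while new striatal involvement suggests a more proximal occlusion. Compare surviving tissue volumes too.

The deciding experiment is to snare about six rats per group and randomize them at six hours to release or mock release, with identical anesthesia and vehicle. Confirm occlusion and reflow by laser Doppler or speckle. If the unreleased snares give 170 and the released ones 260, reopening is responsible. If both give 260, it's the snare, or the vehicle if your ligated rats never received it. Should that be ambiguous, or you need to know whether the extra damage lasts, repeat with histology at seven days, once most swelling has gone.

If it is reperfusion, keep the model, since that injury is relevant to late thrombectomy, and add a hemorrhage score and a permanent occlusion arm. Judge drugs against vehicle rats released at six hours, since comparing with ligation could hide real protection. If you need salvageable tissue instead, pilot 60 to 90 minutes, as SHRs have poor collaterals.

Either way, redo the power calculation with the snare group's own mean and SD. A drug that only prevents reperfusion injury has about 90 mm³ to work on, so size the expected effect against that. If your SD is 45 mm³, detecting half of that excess takes about 17 rats per group before exclusions, for 80% power at a two-sided 5% level.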